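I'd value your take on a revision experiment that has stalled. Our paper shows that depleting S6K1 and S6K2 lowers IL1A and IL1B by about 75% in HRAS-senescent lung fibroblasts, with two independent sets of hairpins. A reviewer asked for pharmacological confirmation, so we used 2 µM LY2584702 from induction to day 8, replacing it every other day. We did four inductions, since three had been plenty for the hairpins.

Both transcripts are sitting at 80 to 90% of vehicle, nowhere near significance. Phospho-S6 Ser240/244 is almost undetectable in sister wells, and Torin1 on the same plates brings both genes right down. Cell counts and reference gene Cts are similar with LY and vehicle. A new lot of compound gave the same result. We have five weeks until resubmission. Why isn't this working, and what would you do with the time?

I think the experiment has worked. In RAS-senescent fibroblasts, expect LY2584702 to lower IL1A and IL1B only slightly. Phospho-S6 confirms that the drug is active but doesn't predict these transcripts, which can fall after depleting either kinase while phospho-S6 barely changes. Your controls and second lot cover the main technical explanations, and more inductions won't turn a 15% reduction into 75%. Even 20% is only 0.32 cycles. If your paired ΔCt differences have a standard deviation of 0.5, detecting that takes about 26 inductions (80% power, α = 0.025 per gene).

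Why the drug is weaker is unresolved. It leaves the proteins in place, so a noncatalytic role or different feedback is possible, though pure scaffolding is doubtful because S6K1 seems to need its kinase activity to support Il1a in mouse fibroblasts. Residual activity toward other substrates is also possible despite your blot, since LY2584702 is best characterized against S6K1, and a little S6K2 activity or rebound between doses might suffice. Off-target knockdown is least likely with two hairpin sets, though only a rescue settles it. Torin1 can't distinguish these, because it also suppresses the SASP through 4E-BP1, which LY spares.

I'd spend the time on a rescue with hairpin-resistant wild-type versus kinase-dead S6K1 and S6K2. Order the constructs today, or use existing ORFs if your hairpins target the UTRs. Compare empty vector, both wild types and both kinase-dead proteins in the double knockdown, alongside control hairpins, and add LY to a wild-type arm. Allow two weeks for constructs and selection, two for three overlapping inductions, and one for analysis. Aim for near-endogenous expression, as excess kinase-dead S6K can interfere with other mTORC1 substrates.

If both versions restore IL1A and IL1B, that supports a noncatalytic role. If only wild type does, even with LY present, the drug is probably missing some relevant activity. If neither does despite good expression, revisit hairpin specificity.

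Meanwhile, run 2, 5 and 10 µM LY once, checking both transcripts and phospho-S6 just before redosing, and test 2 µM against vehicle on each single knockdown. A drug effect that appears only with S6K2 depleted points to incomplete S6K2 inhibition. I'd distrust an effect seen only at 10 µM.

Report the LY result with its controls either way, giving a confidence interval to show how large an effect you can exclude. A weak drug response doesn't make S6K dispensable. If the rescue isn't ready by week three, ask for an extension, or resubmit saying that S6K1/2 depletion lowers these transcripts, without claiming that kinase activity is required.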